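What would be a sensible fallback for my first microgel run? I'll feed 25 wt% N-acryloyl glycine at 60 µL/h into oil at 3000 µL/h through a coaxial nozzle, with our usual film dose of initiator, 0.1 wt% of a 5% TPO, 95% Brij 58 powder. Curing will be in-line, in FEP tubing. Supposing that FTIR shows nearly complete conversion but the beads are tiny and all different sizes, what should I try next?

Best answer: Most people would suspect oxygen inhibition, but nearly complete conversion would show that oxygen isn't preventing your cure.

I'd look instead at the setting you inherited without ever turning it down. Conditions that are excellent for one operation can be too strong for another in the same process. In subtractive hybridization, which isolates sequences enriched in one sample, a long first annealing improves selectivity but can use up the strands that the next step needs.

Your dose was picked for gelation, and a film never has to break into drops. In the device, the powder's main ingredient, a surfactant, probably weakens the interface enough to produce a jet. Adding more would push the wrong way, and you might end up discarding a perfectly good nozzle.

Try a hundredfold less. As little as 0.1 wt% can give the scatter you describe, yet 0.001 wt% cures your monomer in roughly 20 minutes. Make a stock of 10 mg powder in 10 g water and add 10 mg per gram of aqueous phase. Stay at 25 wt% monomer, leave the flows alone, and put 1.2 mL of tubing under the lamp, giving about 24 minutes. The beads should become larger and more even. If turbidity or debris appears, add illuminated tubing before raising the dose.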